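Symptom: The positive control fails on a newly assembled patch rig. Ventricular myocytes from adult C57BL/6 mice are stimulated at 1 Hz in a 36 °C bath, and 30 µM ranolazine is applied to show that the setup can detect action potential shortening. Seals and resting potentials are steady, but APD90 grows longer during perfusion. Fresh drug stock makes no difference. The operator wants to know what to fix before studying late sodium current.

Likely cause: The rig may be working correctly. Prolongation is the expected response to 30 µM ranolazine in this preparation, even while late sodium current is inhibited. It is tempting to dismiss off-target effects because IKr contributes so little in mice, but excluding IKr says nothing about other channels. Other potassium currents are candidates, and the responsible target remains unknown.

Remedy:

1. Replace the shortening control with 10 µM eleclazine. This is the change that matters most. It blocks late current more selectively and shortens APD90 even in wild-type cells, which suggests that their basal late current delays repolarization.
2. Verify that both drugs inhibit the current. In voltage clamp, step from −120 to −20 mV for one second every ten seconds. Subtract the current left after replacing external sodium with N-methyl-D-glucamine, integrate from 350 to 800 ms, and divide by cell capacitance. Compare values before and during drug.
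3. Record action potentials at those same concentrations, giving each drug to separate cells. Express each response as 100 × (drug APD90 − baseline APD90)/baseline APD90.
4. Measure triangulation, APD90 − APD25, since the effect may be confined to late repolarization.
5. Perfuse other cells with vehicle on the same schedule. If they lengthen just as much, resolve that drift before interpreting either drug.

Interpretation: If both compounds reduce late current, but eleclazine shortens APD90 and ranolazine lengthens it, suspect additional ranolazine targets. That pattern gives no reason to rebuild the rig or to dismiss late current as unimportant.

Limits: These expectations rest on sparse data from young adult males at one concentration of each drug. Make pilot recordings before setting a numerical pass criterion, and check again if you change the dose or pacing rate. They should not be carried over to human cells.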